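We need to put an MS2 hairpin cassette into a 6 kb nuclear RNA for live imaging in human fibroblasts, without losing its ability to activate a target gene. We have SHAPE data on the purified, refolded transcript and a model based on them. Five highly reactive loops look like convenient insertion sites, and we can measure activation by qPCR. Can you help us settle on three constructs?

First find out whether those loops could have distant partners. A loop that is exposed in most refolded molecules may pair across kilobases inside the nucleus, and your cassette would split that contact. Because your model penalizes pairing at reactive positions, browsing its alternative structures or tweaking its settings may give no warning.

Run the complete sequence through folding twice, switching SHAPE off the second time. Permit pairs at any separation and sample structures each time. Mark the best long-range helices in three categories: those the runs agree on, those requiring SHAPE, and those appearing only without it. Compare probabilities only within a category. If the run without SHAPE pairs one of your loops with a remote segment, take that seriously despite the loop's reactivity and its place in a hairpin.

Choose three sites outside all marked strands. If a preferred site overlaps one, test that helix with disruptive and compensatory substitutions first. This precaution has had little validation and cannot catch every contact, so compare each tagged RNA with the untagged version by qPCR.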